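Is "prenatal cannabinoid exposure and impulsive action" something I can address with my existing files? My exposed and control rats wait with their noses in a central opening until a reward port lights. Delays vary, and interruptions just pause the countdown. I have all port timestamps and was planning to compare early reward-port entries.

Counting early reward-port entries is customary, but it misses responses that rats start and cancel. Those are typically several times more frequent and can differ between groups when completed responses do not detectably differ.

Use your timestamps to count withdrawals before the cue followed by a quick return without a reward-port visit, filtering flicker blind to group. Report these and early entries as separate main outcomes, each per trial, allowing repeats. Compare groups at predefined short and long holds, accounting for litter, because easy waits can dilute an effect.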